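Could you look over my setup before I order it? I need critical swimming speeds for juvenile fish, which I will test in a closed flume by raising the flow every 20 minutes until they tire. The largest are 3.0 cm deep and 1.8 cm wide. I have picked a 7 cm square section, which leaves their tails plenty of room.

Widen the section to 15 cm. Your largest fish's cross-section is A = π × depth × width / 4, or 4.2 cm², and the side you need is √(A/b), with blockage b near 0.02 for accurate speeds. If money is short, 10 cm keeps you under a precautionary 5%.

Your choice gives nearly 9%. That meets the conventional 10% limit, but speeds can fall by a fifth or more despite tail clearance, and the standard blocking correction restores little. Evidence covers juveniles of one species and 5% is unproven, so check any compromise against size-matched fish near 2%.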